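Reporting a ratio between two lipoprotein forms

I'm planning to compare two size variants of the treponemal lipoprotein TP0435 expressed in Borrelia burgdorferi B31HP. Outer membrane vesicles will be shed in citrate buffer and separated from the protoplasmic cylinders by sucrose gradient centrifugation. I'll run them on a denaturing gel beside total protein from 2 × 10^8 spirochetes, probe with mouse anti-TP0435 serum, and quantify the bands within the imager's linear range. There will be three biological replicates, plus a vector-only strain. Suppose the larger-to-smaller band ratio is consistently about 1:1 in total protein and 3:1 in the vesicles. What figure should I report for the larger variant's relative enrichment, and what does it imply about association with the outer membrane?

Citrate release and sucrose gradient separation were worked out on Borrelia burgdorferi itself. They rely on a loosely attached outer membrane that is less dense than the protoplasmic cylinders, and your host should retain both properties while expressing TP0435.

Carryover is still worth sizing up. Whole cells would contribute the 1:1 mixture, pulling the vesicle ratio toward 1:1 and understating the enrichment. To create 3:1, a contaminant would have to be rich in the larger form and supply much of the vesicle signal. Ghosts or trapped periplasm could conceivably be selective, but the gradient removes most dense and soluble material, so that is unlikely. FlaB and inner membrane marker blots would document the purity.

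The variants might also transfer or bind antibody differently, but a constant bias cancels when you divide one within-lane ratio by the other, as does unequal loading.

Report a threefold enrichment of the larger variant relative to the smaller, calculated as (3/1)/(1/1). Its share of the TP0435 signal rises from 50% to 75%, which is 1.5-fold, so state which measure you mean. This supports preferential association of the larger form with the outer membrane, although it does not establish surface exposure or what fraction of the cell's total resides there.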